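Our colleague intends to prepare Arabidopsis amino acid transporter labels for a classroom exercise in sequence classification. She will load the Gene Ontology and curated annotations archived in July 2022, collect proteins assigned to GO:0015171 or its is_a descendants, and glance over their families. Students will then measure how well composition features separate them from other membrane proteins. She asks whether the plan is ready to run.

This recipe goes wrong when the ontology places glutamate-gated ion channels (GO:0004970) beneath amino acid transporters. Release 2025-03-16 does so, giving AtGLR3.3 a false label despite curated evidence, and there the branch has to be pruned. That link dates from 2023, however, and her ontology comes from July 2022. The channel cannot enter by a link her files do not contain, so there is nothing to cut on that account. She should propagate the curated annotations normally, look over the families as intended, and hand out the exercise.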